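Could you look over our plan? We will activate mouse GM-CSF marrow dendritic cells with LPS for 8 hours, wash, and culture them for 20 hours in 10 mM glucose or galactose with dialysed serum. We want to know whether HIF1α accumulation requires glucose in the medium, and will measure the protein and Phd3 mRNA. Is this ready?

Exchanging one fuel for another always makes me ask whether a backup could preserve the readout and conceal a dependence. These cells do have one. They respire more in galactose, which keeps AMPK off and mTORC1 on. Someone testing mTORC1's need for glucose would be misled, and would have to lower glucose without a substitute.

To mislead you, though, the backup would have to preserve HIF1α, and it doesn't. That protein also needs glucose through a separate, unresolved route, and disappears in both galactose and low glucose. Respiration will rise without changing your answer.

Run it as written. Expect HIF1α in the glucose arm and its loss in galactose, with lower Phd3 mRNA. Report that as a glucose requirement for HIF1α, which does not imply that mTORC1 was inhibited.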